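A hasty reader, seeing cargo leave the Golgi at normal speed in cells lacking the sorting factor AP-1, would decide that AP-1 does nothing for export. In fact, cargo escapes through tubules that depend on microtubules. Disrupt those as well, and the mutant's delay appears.

Binding tests can be equally deceptive. A piece of the protein Alix attaches to its partner Gag in two places, and a mutant that has lost one attachment still comes down with Gag. Each experiment leaves a fallback in place and measures something that the fallback can supply.

A change of reagent provides a worked case.

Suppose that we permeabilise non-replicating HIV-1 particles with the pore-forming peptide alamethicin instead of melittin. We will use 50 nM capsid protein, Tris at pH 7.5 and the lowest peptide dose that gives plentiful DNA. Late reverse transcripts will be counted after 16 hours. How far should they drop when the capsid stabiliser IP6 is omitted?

Only one prop is being removed, and the final count cannot show whether another has taken the load. IP6 stands where AP-1 or the lost attachment stood, while a barely perforated envelope might serve as the fallback. The drop could therefore be small, and the capsid's need for IP6 underestimated.

For alamethicin this is conjecture. With melittin at this particle input, limited evidence indicates that doses below about 2.5 µg/mL permit late DNA without added IP6, possibly through membrane protection. Permitting synthesis and creating IP6 dependence can require different doses, and melittin's numbers will not transfer to another peptide.

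Titrate alamethicin upwards with and without 40 µM IP6, including no-dNTP controls. Alongside it, run a melittin series around 10 µg/mL as a reference. Accept a dose only where the ratio of supplemented to unsupplemented late DNA reaches a high plateau with good supplemented yield.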